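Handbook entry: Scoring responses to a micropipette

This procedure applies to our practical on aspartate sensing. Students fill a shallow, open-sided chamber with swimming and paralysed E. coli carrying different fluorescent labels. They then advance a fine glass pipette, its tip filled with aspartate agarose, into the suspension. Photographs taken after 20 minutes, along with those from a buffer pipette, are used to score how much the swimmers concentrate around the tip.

1. Keep the paralysed cells as the baseline. They can mislead when suspension is loaded around existing gel, probably because it leaves stagnant liquid that only swimmers enter quickly. Here the tip enters liquid already containing both strains.
2. Measure densities in 10 µm rings around the tip, to resolve local accumulation.
3. Divide each profile by its distant plateau, to correct for unequal inocula.
4. Divide the swimmer profile by the paralysed profile to obtain enrichment.
5. Compare with the buffer pipette, since surfaces alone can collect swimmers.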